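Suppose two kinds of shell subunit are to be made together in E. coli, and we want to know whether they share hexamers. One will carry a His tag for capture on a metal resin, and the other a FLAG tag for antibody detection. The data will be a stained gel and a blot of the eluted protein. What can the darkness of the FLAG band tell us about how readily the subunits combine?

A FLAG band arises when bait is captured and brings detectable partner along. Roughly, then:

signal ∝ bait recovered × detectable partner per bait.

Tag placement can lower this product despite co-assembly. Synechocystis CcmK3 and CcmK4 give weaker bands with same-end tags, so that pair needs N-terminal His on CcmK4 and C-terminal FLAG on CcmK3.

For an untested pair, separate the factors. Judge the first by staining, and the second against bait co-expressed with its own FLAG-tagged copy. Before inferring poor mixing, try relocating His if bait is scarce, or FLAG if only the partner is faint.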